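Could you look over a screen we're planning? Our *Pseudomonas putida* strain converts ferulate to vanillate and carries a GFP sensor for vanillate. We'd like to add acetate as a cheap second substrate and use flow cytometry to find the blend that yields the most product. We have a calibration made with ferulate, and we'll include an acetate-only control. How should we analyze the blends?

The usual approach is to subtract the acetate control and apply the ferulate calibration, but that cannot reveal whether acetate changes the response to ferulate. A second substrate can alter a cell's sensor response while giving no signal itself. Whether your pair behaves that way needs a direct test.

First titrate each compound, and settle on a ferulate dose that allows normal growth and leaves the sensor room to rise. Then grow replicate cultures with no addition, ferulate, acetate, and the blend. From their per-cell fluorescence, calculate:

E = (F_blend − F_acetate)/(F_ferulate − F_no addition)

Do this at each acetate level you plan to use. Where acetate alone reads as background and E equals 1 within replicate variation, keep your calibration for those doses. Otherwise, the first thing to try is a new ferulate series containing that level of acetate.

Extra brightness in a blend need not mean extra product, so take the most promising blends to HPLC and choose by measured vanillate.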